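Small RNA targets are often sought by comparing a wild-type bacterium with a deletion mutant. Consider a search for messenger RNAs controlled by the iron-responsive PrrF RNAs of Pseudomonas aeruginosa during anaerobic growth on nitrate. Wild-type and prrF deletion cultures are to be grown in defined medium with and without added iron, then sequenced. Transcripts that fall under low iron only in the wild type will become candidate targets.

The detail that matters is that iron is being omitted without oxygen. The screen needs abundant PrrF in the wild type, yet under these conditions at least one strain barely induces PrrF or pvdS, although its growth nearly stops. Wild type and mutant would then both have little or no PrrF, and real targets would be missed. In the same strain, adding the Fe(II)-binding protein calprotectin to replete medium permits growth and increases both transcripts by a factor of roughly 30 or more. Published experience is not uniform, so test your wild type before making libraries.

Prepare medium containing 10 mM nitrate, 1 mM Ca, 5 µM Fe, 6 µM Zn, 0.3 µM Mn, 0.1 µM Cu and 0.1 µM Ni. Use acid-washed glass vials, stoppered and gassed for 2 h with 5% CO2 in N2, because growth in plastic resembles that in air. A single preculture should seed three replete vials, three lacking iron, and three replete vials with 10 µM human calprotectin, calculated as heterodimer. Start at OD600 0.05 and incubate for 8 h at 37°C.

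Quantify PrrF, with feoB and phuR as supporting markers. Poor growth and low cellular iron are no substitute. Nor is repression of the familiar target antR, whose reporter activity rises with anaerobic calprotectin treatment in some strains. Pyoverdine and pvdA can also fail to respond. Establish anaerobiosis from increased nirS in untreated replete cells relative to aerobic cells, since calprotectin itself lowers nir expression.

Calprotectin captures several metals, so a candidate's repression should be relieved by 5 µM heme before it is ascribed to iron. This control is uninformative for heme-regulated genes such as phuR.

Where omission gives strong PrrF induction, retain it as the cheaper and more specific treatment. Where only calprotectin does, sequence both genotypes with and without calprotectin.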